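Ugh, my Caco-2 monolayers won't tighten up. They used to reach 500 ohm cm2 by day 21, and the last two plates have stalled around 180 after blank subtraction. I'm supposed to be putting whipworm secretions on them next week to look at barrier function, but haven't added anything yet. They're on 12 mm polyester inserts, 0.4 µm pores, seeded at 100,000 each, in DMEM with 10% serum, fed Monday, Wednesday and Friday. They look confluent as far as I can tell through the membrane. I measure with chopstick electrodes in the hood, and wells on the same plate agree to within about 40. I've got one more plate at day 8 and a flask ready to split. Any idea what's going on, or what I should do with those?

Two evenly low plates suggest the cells or medium have changed, most likely through high passage, a new serum lot or mycoplasma.

1. Check the reading today with cleaned electrodes, a fresh blank and consistent temperature. Lucifer yellow passage above roughly 1 to 2% in an hour supports real leakiness.
2. Test the flask for mycoplasma before splitting. If positive, discard it and the plates.
3. Thaw an early vial now, using the old serum lot if available, and split below 80% confluence.
4. Keep the day 8 plate, try different serum on half, and measure before each feed.

Use that plate around day 21 if it tracks your old curves. Otherwise, save your secretions and allow about five weeks for fresh monolayers, since leaky ones could mask an effect.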